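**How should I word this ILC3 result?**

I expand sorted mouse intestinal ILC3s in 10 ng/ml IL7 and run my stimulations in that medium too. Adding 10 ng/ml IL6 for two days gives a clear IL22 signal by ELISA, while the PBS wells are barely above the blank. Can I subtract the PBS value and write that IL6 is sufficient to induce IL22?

**Best answer:** Not yet. IL7 can amplify IL6 while inducing little IL22 itself, and subtracting PBS leaves that boost in your result. The evidence comes from one lymphoma line, so check your ILC3s.

Wash them, then test 0, 1, 10 and 50 ng/ml IL6 with and without IL7. Subtract each arm's own PBS value. A consistently larger increase with IL7 suggests synergy. Because withdrawal can harm cells, also compare IL22 per viable cell and confirm that both arms respond to IL23. Until then, write "IL6 induces IL22 in the presence of IL7."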